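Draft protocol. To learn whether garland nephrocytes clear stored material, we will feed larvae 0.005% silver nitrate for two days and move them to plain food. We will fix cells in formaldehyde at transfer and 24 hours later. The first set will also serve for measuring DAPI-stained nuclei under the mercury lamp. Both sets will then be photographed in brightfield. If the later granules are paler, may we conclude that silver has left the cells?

Comments. Fading is being read as loss, although the two sets will have had different illumination. Where light changes a stored substance, equal amounts can end up looking unequal, and the less exposed sample may seem depleted.

Unexposed silver inclusions can be yellowish, and UV turns them brown for good, probably by chemical reduction. Measuring nuclei will darken the starting sample alone. The later cells could thus look paler with all their silver still inside, and you would report clearance that never occurred. Even with matched exposure, darkness is not known to be proportional to content, so a claim about the amount lost needs a chemical measurement.

Both time points should be deliberately browned with the same dose:

1. Measure nuclei on separate preparations.
2. Warm the mercury lamp, and find and focus each cluster in brightfield.
3. Expose it through the DAPI filter for a timed 10 seconds, after confirming on a spare sample that this completes the darkening.
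4. Treat every cluster alike, including apparently empty ones and silver-free controls, with constant optics and no overlapping exposures.
5. Photograph in brightfield, using camera settings fixed on an exposed sample from the time of transfer.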